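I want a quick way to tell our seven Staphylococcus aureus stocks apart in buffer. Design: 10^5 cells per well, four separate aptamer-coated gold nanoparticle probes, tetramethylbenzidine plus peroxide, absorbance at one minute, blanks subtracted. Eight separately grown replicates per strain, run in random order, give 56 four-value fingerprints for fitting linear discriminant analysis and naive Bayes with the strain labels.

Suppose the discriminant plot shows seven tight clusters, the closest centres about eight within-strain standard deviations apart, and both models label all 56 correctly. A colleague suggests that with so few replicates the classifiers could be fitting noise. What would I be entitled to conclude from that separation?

Let's size up how much noise these models could fit. We have four measurements, seven groups and 56 independent cultures, leaving 49 degrees of freedom for the pooled within-strain covariance. Discriminant analysis can manufacture clusters when the number of features approaches the number of samples, but four is far from 56.

If the strains were identical, each centre would wander by about one over the square root of eight, or 0.35 standard deviations, per axis. Centres would typically sit roughly one standard deviation apart in four dimensions. Our closest pair is eight apart, putting the boundary about four from each centre. Scoring the training data does flatter accuracy, but even if we had underestimated the spread by half, that pair would be confused only about 2% of the time.

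Could something systematic produce the clusters? Separate cultures and random run order make a lucky flask or timing drift implausible. Strain differences in catalase or clumping might contribute alongside aptamer binding, but reproducible differences of that kind still help us tell these stocks apart.

We are entitled to conclude that the seven stocks have distinct, reproducible fingerprints in buffer at this cell input, and that fitting noise does not explain the separation. Leave-one-out validation should stay at or near 56 correct, while shuffled labels should fall to around one in seven under the same validation, which would answer the colleague without new experiments. We should expect fresh cultures prepared the same way to be identified reliably, with the claim limited to these stocks and conditions.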